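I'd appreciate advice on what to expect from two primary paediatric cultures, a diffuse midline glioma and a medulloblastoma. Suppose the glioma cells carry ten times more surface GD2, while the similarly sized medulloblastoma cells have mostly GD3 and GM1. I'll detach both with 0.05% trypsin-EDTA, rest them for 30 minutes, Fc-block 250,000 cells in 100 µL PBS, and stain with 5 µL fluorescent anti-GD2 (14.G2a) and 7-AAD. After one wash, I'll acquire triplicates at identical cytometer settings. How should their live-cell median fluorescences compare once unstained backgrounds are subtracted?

We can start with what the antibody sees. GD3 and GM1 are related to GD2, so could they brighten the medulloblastoma? Even if they were ten times as abundant as its GD2, they would need about a tenth as much binding per molecule to halve our ratio. But 14.G2a discriminates well: GD3 lacks the terminal GalNAc it recognises, while GM1 lacks the second sialic acid and has an extra galactose. We should expect little contribution from either.

Next we consider detachment. GD2 is a glycolipid, so trypsin does not cleave it, and we are not relying on resynthesis during the 30-minute rest.

Could antibody run short? If 5 µL contains roughly 0.5 µg, we have about eight million antibodies per cell, each with two binding sites. That covers a few million accessible GD2 molecules per cell. Exceptionally high expression or a dilute reagent could compress the ratio, which a titration on the glioma would reveal.

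With similar cell sizes, dead cells excluded and both signals on scale, we should expect the glioma's background-subtracted median to be roughly ten times the medulloblastoma's. The medulloblastoma should be correspondingly dim, though it may still sit clearly above its unstained control.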